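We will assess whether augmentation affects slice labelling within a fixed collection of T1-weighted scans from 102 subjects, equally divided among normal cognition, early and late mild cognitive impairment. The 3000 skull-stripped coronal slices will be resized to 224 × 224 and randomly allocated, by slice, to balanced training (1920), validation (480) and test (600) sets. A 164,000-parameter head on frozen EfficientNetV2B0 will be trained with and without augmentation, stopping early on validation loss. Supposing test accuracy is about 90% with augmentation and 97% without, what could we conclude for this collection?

Let's turn the percentages into counts. On 600 test slices, we have about 60 errors with augmentation and 18 without. Could a lucky split explain that? The standard error of the difference is roughly 1.4 percentage points if we treat slices as independent, so seven points is about five times that. Correlation between slices widens the uncertainty somewhat, but both models face the same test set. Another split would probably change the size of the gap while preserving its direction.

Now let's look at what training and test share. We have about 29 slices per subject, allocated by slice, so virtually every test slice has relatives in training, often immediate neighbours. The head can earn accuracy by recognising a person's anatomy or scan appearance and recalling the label. Does that advantage cancel between the arms? We can't assume so, because augmentation perturbs the very details that make neighbours easy to match. It could account for the entire gap, and the ranking could shrink or reverse in new people. However, our question is about labelling slices within this fixed collection, where those similarities are part of the task and the random split tests it appropriately.

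So we can conclude that this augmentation, with this frozen network and stopping rule, lowers held-out slice accuracy in this collection by about seven points, and that training without it is better for that purpose. Neither figure measures diagnosis of cognitive impairment in unseen subjects, or augmentation's value there, for which we would need to split by subject.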